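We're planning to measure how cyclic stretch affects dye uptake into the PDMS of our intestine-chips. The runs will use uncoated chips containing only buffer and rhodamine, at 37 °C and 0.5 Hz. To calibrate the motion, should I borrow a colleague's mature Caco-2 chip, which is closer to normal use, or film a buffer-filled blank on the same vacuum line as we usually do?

Taking dynamic behaviour from a blank can mislead when the real specimen carries an extra soft layer, which may slow movement without noticeably stiffening anything. That requires the layer to be there during the experiment, though. Your runs contain no cells, so the blank already matches them.

In cultured chips, epithelium undetectable by static stretch can lengthen recoil from about 0.7 to 1.0 s, probably through damping, so the excess over a cell-free baseline can indicate tissue integrity. Findings vary between labs, and your colleague should check by stripping a chip before relying on it. For you, borrowing that culture could only introduce a delay that your experiment lacks. Film the buffer-filled blank at 37 °C and 0.5 Hz, and use that calibration.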